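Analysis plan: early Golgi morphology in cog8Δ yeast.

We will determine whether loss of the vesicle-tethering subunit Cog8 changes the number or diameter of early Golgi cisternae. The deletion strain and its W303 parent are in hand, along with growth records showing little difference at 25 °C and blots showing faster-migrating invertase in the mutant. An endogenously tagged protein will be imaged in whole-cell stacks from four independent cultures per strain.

Marker selection will precede primer design. The invertase shift suggests underglycosylation, so Anp1, Mnn9 and their GDP-mannose supplier Vrg4 are excluded. Tagging an already weakened pathway can prevent strain recovery despite good growth. Faulty recycling can also deplete Golgi enzymes, mimicking cisternal loss whatever the tag size.

A protein outside this pathway that has already been tagged in cog8Δ will take priority. Otherwise, we will try Yol107w-3×EGFP. It is tolerated in ecm9Δ, where Anp1 and Mnn9 have both problems, but that single background cannot guarantee its behavior here.

Both strains will be transformed together, with SEC7 tagging as a control. Failure confined to the candidate in cog8Δ will trigger a marker change. Rare survivors will be set aside, and any lethality claim will require tetrads from a tagged heterozygous diploid.

Compartment identity will be checked against Anp1 in the parent and Sec7 in both strains. Total and punctate fluorescence will be examined first, because dimming alone can lower counts. We will then compare culture means for number and diameter, accepting only differences reversed by restoring COG8.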